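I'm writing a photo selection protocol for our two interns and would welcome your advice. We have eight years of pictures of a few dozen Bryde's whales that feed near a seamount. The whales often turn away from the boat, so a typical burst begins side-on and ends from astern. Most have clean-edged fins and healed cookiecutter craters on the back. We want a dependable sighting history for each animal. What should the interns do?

What catches my eye is that your identifying marks are craters. Depressions can show more clearly at a slant, probably because shading brings out their shape, so the ends of your bursts may hold excellent evidence. A standard protocol demanding a close, square view of the fin would throw those frames out and could split one whale's history in two. Give the interns these instructions.

1. Save any picture in which fin or body detail can be read. Distance, angle and a missing fin are not grounds for rejection. Save clear pictures of unmarked whales as well.

2. Organize pictures by surfacing and then by whale. Take the best of every body region from each side and each angle, keeping both the departing and side-on views.

3. Assign a body grade by summing focus (excellent 1, moderate 4, poor 9) and contrast (ideal 1, reasonable 3, poor 9). Call 2–4 excellent, 5–7 good, 10 fair, and 12 or above poor.

4. Assign a separate fin grade by adding angle (perpendicular 1, slight 2, oblique 9) and fin visibility (complete 1, obstructed 8) to that sum. Call 4–6 excellent, 7–9 good, 10–11 fair, and 12 or above poor. Even a faultless oblique picture rates poor here, so never use this grade to reject scars.

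5. Enter the view, kind of mark, position and number of scars in a searchable sheet. Accept a match only when both of you agree and it includes a conspicuous feature, with multiple body marks for a nondescript fin.

Nobody has established an ideal angle or how many matches this adds. Trace familiar scars through several bursts to find your angle and distance limits, and compare confirmed matches in a sample with and without oblique views. Scars can last years, but loss rates are unknown, so check persistence on your distinctive-finned whales, and verify identities with any genotypes. If you later estimate abundance, select a separate set under fixed quality rules that ignore how well marked a whale is.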